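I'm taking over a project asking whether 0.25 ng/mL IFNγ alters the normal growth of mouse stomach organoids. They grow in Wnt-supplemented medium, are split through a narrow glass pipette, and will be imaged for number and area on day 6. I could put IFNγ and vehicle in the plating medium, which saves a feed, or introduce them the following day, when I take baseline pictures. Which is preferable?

With the first option, I'd be asking about normal behaviour moments after applying considerable force. Tissue doesn't wait for the experiment to start before reacting, and its reaction can be mistaken for its nature. Chick retina is a good reminder. Just leaving a corner on a cut piece can set off a wave that suppresses its light responses, probably through minor injury.

My glass pipette will leave torn edges on every fragment. If that makes them sensitive to IFNγ, fewer will establish, and I'll credit the cytokine with inhibiting healthy growth. Subtracting the vehicle result wouldn't remove an effect that requires both.

That does happen in mouse small-intestinal organoids, where 0.25 ng/mL lowers establishment if added straight after breakage, but not 90 minutes later. For stomach I only suspect it, and can't assume the same recovery time.

I'll plate without cytokine and dose at 24 hours. Exposure will last four days, a precaution borrowed from intestine, where five reduces stem cells. First I'll pilot both schedules from one suspension, each against vehicle, scoring viable organoids per fragment seeded. Loss in the immediate arm alone would implicate injury. If the delayed arm suffers too, I'll try a longer rest or less IFNγ.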